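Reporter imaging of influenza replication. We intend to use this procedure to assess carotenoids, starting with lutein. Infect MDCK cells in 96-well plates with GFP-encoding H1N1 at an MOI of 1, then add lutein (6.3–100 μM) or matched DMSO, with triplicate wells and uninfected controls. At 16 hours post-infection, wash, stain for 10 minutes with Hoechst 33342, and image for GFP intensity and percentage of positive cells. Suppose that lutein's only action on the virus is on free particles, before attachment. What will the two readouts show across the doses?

The outcome follows from the order of addition. Lutein goes in after the infection step, when the particles that will produce the signal have already attached or entered. A compound that acts only on free particles cannot affect them, so these cells will express GFP as usual. At an MOI of 1, roughly 63% of cells should receive at least one infectious particle.

Progeny virus will meet lutein in the medium, but it should contribute little to the readout. Efficient spread in MDCK cells generally requires added trypsin, which is not specified. Even with trypsin, most cells are already infected, and those reached in a second round have less time to accumulate GFP. Blocking that round could trim the signal modestly but would leave the first round intact.

Could lutein lower the fluorescence by harming the cells? It would have to kill them or substantially suppress protein synthesis within 16 hours. That is unlikely for a generally well-tolerated carotenoid over so short an exposure, and the solvent is matched in the controls. The percentage of positive cells is also fairly insensitive to modest cell loss, and any substantial loss would be evident from the Hoechst counts in the same images. Toxicity therefore gives little reason to expect a falling curve.

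A flat result would be fully compatible with activity against free virus. To detect that activity, incubate the inoculum with lutein before adding it to the cells.

With the procedure as written, both GFP intensity and the percentage of positive cells will stay at or near the DMSO values from 6.3 to 100 μM, with roughly 60% of cells positive and the uninfected wells at background.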